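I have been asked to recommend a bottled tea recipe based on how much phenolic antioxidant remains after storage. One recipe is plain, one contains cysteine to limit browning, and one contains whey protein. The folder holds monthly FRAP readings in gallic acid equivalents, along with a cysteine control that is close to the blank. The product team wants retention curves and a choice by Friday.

Before fitting curves, I need readings that track phenolics. The cysteine control cannot assure that, because a thiol that barely responds alone can roughly double a phenol's FRAP signal at twofold molar excess. Some pairs approach fivefold. Cysteine could therefore flatter a recipe, and its disappearance could resemble phenolic decay. Phenol-poor bottles would have the largest relative errors. Deducting one or two electrons per cysteine would probably remove too little, so I need new measurements.

First, I will test cysteine and gallic acid at several ratios, keeping final concentrations the same alone and mixed. The percentage deviation is 100 × (mixture − sum)/sum.

Next, I will mask the thiol by adding mercury(II) acetate before the FRAP reagent, at about 2.5 moles per mole. Mercury is highly toxic, so everything goes into hazardous waste. Since stored bottles contain unknown amounts of thiol, I will vary the dose and choose the plateau where the solution stays clear. Less than one equivalent masks incompletely, and more than 2.5 causes turbidity. Both raise the reading.

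Then I will confirm that mercury leaves the blank unchanged and that a masked standard mixture matches the phenol alone within about 10%.

For total capacity, I will use CUPRAC, which is additive within about 5% for simple mixtures. I will combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted tea, then read at 450 nm after 30 minutes.

Mercury does not improve additivity with proteins, so the whey recipe gets only a CUPRAC total, with pH 7 urea buffer replacing ammonium acetate to prevent precipitation. I will allow for deviations of 10%, occasionally nearer 20%.

These figures rest on a few pure compounds, so I will recheck them in tea. Only validated, masked readings will enter the phenolic retention curves.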